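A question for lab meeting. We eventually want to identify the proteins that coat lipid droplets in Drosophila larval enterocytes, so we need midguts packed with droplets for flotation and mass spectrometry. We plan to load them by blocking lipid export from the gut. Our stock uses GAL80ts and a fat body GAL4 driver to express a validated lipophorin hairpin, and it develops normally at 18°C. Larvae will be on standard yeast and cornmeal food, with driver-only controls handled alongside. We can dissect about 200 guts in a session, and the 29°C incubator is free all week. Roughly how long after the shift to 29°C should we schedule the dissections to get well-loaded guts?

Shifting to 29°C inactivates GAL80, but the gut responds to the amount of working lipophorin in the haemolymph, which is several steps downstream. I would expect the hairpin to accumulate and deplete the message over roughly half a day to a day. That only stops new supply. Lipophorin already in circulation is abundant and acts as a reusable shuttle, so it can keep collecting gut lipid well after the message has gone.

That pool has to fall through turnover and dilution as the larva grows, which I would guess takes another day or so. Only then should enterocytes retain lipid quickly, and they need further feeding time to fill. An overnight shift therefore looks much too short, and two days could catch only the beginning of loading.

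The competing clock is development. At 29°C, larvae shifted in the third instar would probably stop feeding before export failed. Shifting in the first instar leaves about three days of feeding and allows plenty of growth to dilute the existing protein. The knockdown may slow development, but that would lengthen the window. I am not worried about standard food, since the gut makes fat from dietary sugar as well as absorbing it, and normal development at 18°C argues against serious hairpin leakage.

I could still be fooled about when the guts are ready. An opaque or brightly stained gut can reflect food and yeast lipid in the lumen, adhering fat body, or the droplets that normal enterocytes already contain. Convincing loading would be large droplets inside enterocytes, extending over much more of the midgut than in the same regions of driver-only larvae.

I would shift first instar larvae and book the dissections for about 72 hours later, collecting only animals that are still feeding. My one check would be to stain a few knockdown and control guts for neutral lipid that morning and look inside the cells before committing to all 200. I am fairly sure the wait is days, and moderately sure of three, since the lifetime of circulating lipophorin is my least certain assumption.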